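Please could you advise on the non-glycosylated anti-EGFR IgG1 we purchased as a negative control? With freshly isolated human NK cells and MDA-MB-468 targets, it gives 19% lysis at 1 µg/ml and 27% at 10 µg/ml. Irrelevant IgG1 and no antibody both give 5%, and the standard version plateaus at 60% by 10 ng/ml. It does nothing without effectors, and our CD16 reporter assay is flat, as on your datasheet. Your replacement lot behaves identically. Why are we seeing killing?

My best bet is residual CD16 engagement. Removing the glycan weakens the Fc without necessarily silencing it, and primary NK cells can be far more sensitive than cell lines. Many weak contacts may add up on these EGFR-rich targets, though that mechanism is unproven. EGFR blockade making the targets more susceptible to natural killing comes next. Two matching lots make accidental contamination unlikely, but both could contain traces of glycosylated antibody.

Run these together at 10 µg/ml:

- Block CD16 with 3G8 Fab, confirming that it suppresses the standard antibody. Loss of killing implicates the Fc, so check for aggregates by SEC and glycans by mass spectrometry, and try purified monomer or LALA-PG.
- Test F(ab')2 fragments or a LALA-PG version. Persistent killing with F(ab')2 implicates EGFR binding, especially if erlotinib mimics it.

Use irrelevant IgG1 as your negative, and treat this antibody as an Fc-independent baseline only if EGFR binding proves responsible. Meanwhile, titrate around 10 ng/ml, where your standard is already maximal, and call it silent only where it matches your 5% background.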